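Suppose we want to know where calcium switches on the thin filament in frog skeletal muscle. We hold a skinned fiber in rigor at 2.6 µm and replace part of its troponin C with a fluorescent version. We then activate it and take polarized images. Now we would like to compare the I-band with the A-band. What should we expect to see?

Expect a brighter I-band, even before calcium arrives. Rigor exchange favors sites outside overlap, probably because they are easier to reach, so brightness would mislead you about activation. Instead, calculate the orientation parameter P2 from the four polarization combinations. Fit each band's label density, ρ, from total intensity, allowing for blur. Then fit observed P2 as blurred ρ·P2 divided by blurred ρ, using your measured point spread function. Findings differ among laboratories, so check a relaxed fiber yourself. Its P2 should be flat even where its brightness is uneven.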